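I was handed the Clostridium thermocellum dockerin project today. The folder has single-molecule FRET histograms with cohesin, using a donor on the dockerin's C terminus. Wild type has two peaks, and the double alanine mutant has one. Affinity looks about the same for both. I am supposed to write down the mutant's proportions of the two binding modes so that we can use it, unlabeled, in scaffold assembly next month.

I can't write zero yet. Even a terminal dye could destabilize one mode enough to finish off a weak mutation's job while leaving wild type two peaks. The other mode would preserve affinity. Without dye, the missing mode might still dominate.

I'll pull labeled and unlabeled mutant by force spectroscopy, alongside both wild-type forms, assigning modes from whole traces. Using odds, f/(1−f), I'll take labeled over unlabeled for dye bias, and unlabeled mutant over unlabeled wild type for the mutation's effect. The unlabeled mutant's fraction is what I'll report.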